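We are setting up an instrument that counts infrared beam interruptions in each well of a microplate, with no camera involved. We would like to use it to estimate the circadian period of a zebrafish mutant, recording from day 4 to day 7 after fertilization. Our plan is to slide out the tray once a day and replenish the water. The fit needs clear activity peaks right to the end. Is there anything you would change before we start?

Try optical adhesive film in place of replenishing. Sealed larvae keep up robust behavior longer than those in refilled open wells, without noticeable ill effects. Open wells may weaken them through daily salt fluctuations, or shifting water levels may hamper detection; either way, the same test decides. Your beams might read differently through film, so run one clutch half sealed and half refilled through day 7, loading spares and discarding wells with bubbles. Adopt the film if survival, last-day counts and day/night contrast are at least as good and you can spare the discarded wells.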